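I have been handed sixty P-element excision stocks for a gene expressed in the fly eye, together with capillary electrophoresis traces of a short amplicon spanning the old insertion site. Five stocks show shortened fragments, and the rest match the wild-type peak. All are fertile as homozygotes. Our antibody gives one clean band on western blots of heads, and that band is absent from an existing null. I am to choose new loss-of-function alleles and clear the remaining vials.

I should blot all sixty stocks before throwing any away. The capillary instrument sizes fragments beautifully, but it sees nothing outside my primers. Complete excision with intact exons can coexist with undetectable protein, and fertility offers no reassurance. The precedent is a single Minos allele, so the frequency with P elements is unknown, but the blind spot is identical.

Each blot needs homozygous head extracts, a wild-type lane and a null lane, exposed within the linear range. I will subtract background and normalize for loading to get S, then calculate (S_line − S_null)/(S_control − S_null). Scatter among wild-type replicates will set my cutoff.

Any reproducibly low stock stays, even with a perfect peak. I will cross it to the null and a deficiency, compare the progeny with heterozygous controls, and try cDNA rescue. Stocks that fail to complement get sequenced across the entire gene, including introns, alongside the parent and a revertant with normal protein and phenotype.

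The five shortened stocks also stay for now, since an inactive protein could retain the epitope.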